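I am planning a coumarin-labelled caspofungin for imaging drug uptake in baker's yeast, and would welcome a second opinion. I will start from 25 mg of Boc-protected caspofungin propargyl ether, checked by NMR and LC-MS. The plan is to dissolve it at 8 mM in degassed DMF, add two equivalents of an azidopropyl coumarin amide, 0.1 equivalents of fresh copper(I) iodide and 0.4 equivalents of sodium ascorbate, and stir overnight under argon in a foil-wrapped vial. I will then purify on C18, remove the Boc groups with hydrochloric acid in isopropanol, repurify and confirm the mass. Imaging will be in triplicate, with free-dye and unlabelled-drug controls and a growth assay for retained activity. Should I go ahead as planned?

The step I would reconsider is the click reaction, because your catalyst mixture may barely turn over. Ascorbate is normally used in partly aqueous solvent, where it dissolves and the copper acetylide forms readily without added base. Copper(I) iodide in organic solvent usually depends on an amine or ligand to break up its aggregates and help deprotonate the alkyne. Your vial has neither water nor an added amine, sodium ascorbate is poorly soluble in neat DMF, and the caspofungin amines that might have helped are Boc-protected.

You have only about 17 micromoles of alkyne in roughly 2 mL, so the catalyst is around a third of a milligram, working at under 1 mM beside a peptide that could bind some of it. Such conditions do sometimes work, but I think slow or stalled conversion is a real risk. Fresh copper and argon prevent oxidation without addressing this.

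The rest concerns me less. Caspofungin's aminal is potentially acid-sensitive, but a brief Boc removal is reasonable, and your repurification and mass check should reveal damage. Two C18 purifications should clear excess dye and most copper, while the foil protects the coumarin. The label could alter the drug's behaviour, but your growth assay and imaging controls are sensible checks on that.

I would go ahead with a different catalyst system: 0.2 equivalents of copper sulfate premixed with 0.4 equivalents of THPTA, followed by one equivalent of freshly dissolved sodium ascorbate, both added as aqueous stocks to give about 4:1 DMF to water. Try this on 1 mg first, and commit the remainder once LC-MS shows the alkyne cleanly giving way to the triazole.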